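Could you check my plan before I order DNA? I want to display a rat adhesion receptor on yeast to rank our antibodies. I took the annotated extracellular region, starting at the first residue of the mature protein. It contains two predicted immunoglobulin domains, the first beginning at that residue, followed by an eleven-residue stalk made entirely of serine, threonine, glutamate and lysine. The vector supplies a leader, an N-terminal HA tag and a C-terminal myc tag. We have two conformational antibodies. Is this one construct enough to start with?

Yes, order it as designed. An annotated ectodomain can cause trouble when it includes hydrophobic residues outside the fold, either just before the membrane or in a retained native signal peptide. These can dim both tags and nearly abolish conformational antibody binding, and such cases call for a comparison with trimmed versions. Your stalk is entirely polar and your insert begins at the mature protein, so you have no such segment to remove.

1. Clone the whole region, verify the sequence, and run three independent inductions.
2. Set the cytometer voltages with a separate protein that displays well.
3. Stain HA for total display, myc for full-length display, and both conformational antibodies for folding.
4. Heat aliquots of displaying cells for ten minutes at temperatures from about 45 to 75 °C, then cool and stain them. Falling binding confirms that the antibodies report folding.

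If the tags are bright and binding is clear and heat-sensitive, go on to rank your antibodies with this construct.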